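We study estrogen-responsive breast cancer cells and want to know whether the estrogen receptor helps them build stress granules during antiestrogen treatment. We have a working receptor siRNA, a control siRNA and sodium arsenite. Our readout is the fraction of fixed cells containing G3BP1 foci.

Granules form once stress crosses a threshold. Pathway inhibition lowers that threshold, while receptor knockdown merely slows assembly. The gap, control fraction minus knockdown fraction, therefore vanishes when strong stress or long exposure brings both to their plateau.

It follows that you need mild stress and early fixation. Titrate control cells to the lowest arsenite dose giving granules with antiestrogen but none without, starting near 20 µM and never exceeding 100 µM. Compare siRNAs under that combination at 30, 60 and 75 minutes, expecting a gap that closes. These numbers come from one prostate line, so adjust them to your controls.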